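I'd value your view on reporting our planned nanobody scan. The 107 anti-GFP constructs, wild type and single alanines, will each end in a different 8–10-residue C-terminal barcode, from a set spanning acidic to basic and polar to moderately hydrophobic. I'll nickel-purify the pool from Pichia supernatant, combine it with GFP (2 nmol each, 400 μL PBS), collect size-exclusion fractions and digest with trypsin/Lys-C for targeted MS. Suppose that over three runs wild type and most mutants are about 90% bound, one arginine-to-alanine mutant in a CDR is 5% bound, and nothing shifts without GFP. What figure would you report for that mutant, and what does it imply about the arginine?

The mixture contains 5 μM GFP and 5 μM total nanobody, or roughly 47 nM per variant. Tight binders consume most of the GFP, so variants compete for a small, poorly known remainder. Bound-to-free ratios are 9 for wild type and 0.053 for the mutant, about 170-fold apart. That would approximate the affinity ratio at equilibrium, but size exclusion takes tens of minutes, while a weakened complex may dissociate in seconds to minutes. Competition and dissociation can therefore make a moderate binder look almost inactive, although both require binding to be weaker in the first place.

The barcode could also affect binding, and repeat runs with the same tag would reproduce that effect. However, the C-terminus lies at the opposite end of the domain from the CDRs. A short tag might plausibly shift affinity by roughly twofold, far short of this contrast, and the many chemically varied tags giving 90% binding argue against large effects. The absence of a shift without GFP also excludes aggregation masquerading as binding.

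The figure to report is 5% bound, against about 90% for wild type under these pooled conditions. The arginine is important for GFP binding, through direct contact or support of the binding conformation. The result does not establish a dissociation constant or complete loss of binding.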